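In at least one cohort of crop plants and wild relatives, GATK's variant quality score recalibration (VQSR) agrees better with a high-coverage, hard-filtered benchmark when its training markers are hard-filtered first and given a slightly higher prior. Among SNPs on which the methods disagree, this recipe matches the benchmark's population clusters and linkage disequilibrium (LD) decay more closely than either VQSR on uncleaned markers or plain hard filtering. Most SNPs pass all three methods, and better clustering with the whole callset is unproven.

The usual approach is to train on verified array markers as they come. Yet roughly a tenth can fail hard filters in your own sequencing calls, and that approach passes about a quarter more SNPs than the cleaned recipe. Additional false calls are the likely explanation for the larger, noisier set. One unproven possibility is that poorly called markers teach the model to accept artifacts. Alternatively, cleaning may just favour the easily mapped sites that a hard-filtered benchmark contains, while dropping real variants from divergent samples.

Clean the markers by default:

1. Find your validated markers in your raw joint calls. Remove those with QD < 2, FS > 60, MQ < 40 or SOR > 3.
2. Give VQSR the survivors as its training and truth set, with a 95% prior, about 13 on the Phred scale. A workable annotation set is DP, QD, FS, SOR, MQ, MQRankSum, ReadPosRankSum and InbreedingCoeff.
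3. Apply the model to the raw callset. A 99.9% sensitivity tranche is workable. Expect somewhat more SNPs than plain hard filtering keeps, though how many false calls remain and how many real ones are lost is uncertain.
4. If losing real diversity matters, rerun with uncleaned markers at the same prior and tranche. Compare SNPs that pass only in that run with shared SNPs of similar allele frequency and missingness, using LD or concordance between replicate samples. If the extras are few or noisier, keep the cleaned result. If they are numerous and look equally good, validate a few, especially those from divergent samples, and keep the extras if confirmed.

The benefit holds for SNPs in at least one chromosome region of domesticated and wild tomato, and is unproven for indels, other species or other marker panels. Cleaning aside, VQSR beats hard filtering in simulated populations at 0.1% divergence, but gives no precision gain at 10%. In cohorts like these tomatoes, train on hard-filtered markers. Elsewhere, start with the same recipe and run the check before committing to it.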